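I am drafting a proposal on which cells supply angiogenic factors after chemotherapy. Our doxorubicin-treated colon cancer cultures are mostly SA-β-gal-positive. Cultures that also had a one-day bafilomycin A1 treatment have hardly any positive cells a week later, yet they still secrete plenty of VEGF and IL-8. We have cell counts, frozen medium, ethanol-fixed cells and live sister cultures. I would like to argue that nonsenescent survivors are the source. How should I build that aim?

Written now, the aim could credit nonsenescent cells with secretion from senescent cells that simply no longer stain. Bafilomycin can suppress lysosomal SA-β-gal staining for a week after removal, so first establish whether those cells ever left.

Label sister cultures with EdU for 24 hours. Score cells that are EdU-negative, enlarged and p21-positive, taking size and p21 cutoffs from the untreated 95th percentile. Do not require blue staining.

Stain your fixed cells with propidium iodide and RNase, and set 2C from untreated cells. Calculate the share of intact singlets above 4C, keeping giant cells, and multiply by the dish count. This separates a change in polyploid number from delayed diploid regrowth. Express secretion per cell, and measure death, which can also accompany high IL-8.

If large, arrested cells persist, they remain candidate sources, and your aim should test them directly. If their number really falls, your idea gains support. The evidence for this interference is narrow and ploidy is a proxy, so confirm that the new score tracks SA-β-gal in your doxorubicin-only cultures.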